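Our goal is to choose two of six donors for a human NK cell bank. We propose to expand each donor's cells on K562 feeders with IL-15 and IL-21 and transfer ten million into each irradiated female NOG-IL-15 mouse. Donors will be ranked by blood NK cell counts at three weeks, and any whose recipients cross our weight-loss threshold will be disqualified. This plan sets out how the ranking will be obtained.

The ranking will use rested cells. With cytokines supplied until harvest, some donors' cells cause a steep but temporary weight loss within two days, so we could reject a good donor over an avoidable culture effect. Washing, followed by 2–4 days free of all cytokines, prevents this and leaves engraftment at least as high.

Findings are not uniform across labs, so we will first compare recipients' weights and blood counts using one culture finished both ways. Unless that contradicts the benefit, all six cultures will be washed and rested for two days before we apply the threshold.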